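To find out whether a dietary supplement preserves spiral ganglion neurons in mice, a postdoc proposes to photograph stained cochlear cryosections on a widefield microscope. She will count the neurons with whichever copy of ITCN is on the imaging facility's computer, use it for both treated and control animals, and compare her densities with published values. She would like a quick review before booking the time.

Use the UC Santa Barbara version of ITCN at threshold 0.1, and check it against hand counts on these sections. Look for a threshold field on the facility's copy, because the ImageJ-website download has the same name and shows none.

That download yields, on average, roughly 1.6 times the manual neuron count in confocal images of cleared, unstained guinea pig cochleae, where the Santa Barbara one at 0.1 averages near the manual figure. How well either result carries over to stained mouse sections under widefield optics isn't established.

She should therefore select fields covering the turns and several animals from each diet, and have someone count them blind. If ITCN's count divided by the manual count for the same field is consistently well above 1, her automated numbers are inflated. Simply using one copy throughout is no assurance that errors will cancel between groups.

Published densities are comparable only once she knows their version and threshold. She should record her own and devote the first booking to the manual check.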